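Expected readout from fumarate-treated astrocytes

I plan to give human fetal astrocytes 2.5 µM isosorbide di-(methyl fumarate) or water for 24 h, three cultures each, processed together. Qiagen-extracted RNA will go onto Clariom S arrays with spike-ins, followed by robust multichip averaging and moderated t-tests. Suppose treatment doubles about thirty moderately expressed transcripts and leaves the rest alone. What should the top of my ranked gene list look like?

The top of your list should be dominated by those thirty transcripts, all higher with treatment, with log2 fold changes near 1. Arrays tend to compress ratios somewhat, so a true doubling may read as roughly 0.7 to 1. Moderate expression is favourable because the signals sit above background and below saturation.

What could spoil this is testing about 20,000 genes with only three cultures per group. Around twenty unchanged genes will reach p < 0.001 by chance, and with an ordinary t-test some would rank very highly just because their three values happened to agree closely.

For chance hits to take over, though, the noise would have to be large relative to a doubling. As a rough estimate, parallel cultures processed together have a standard deviation of 0.15 to 0.2 log2 units for such transcripts. That gives a standard error of about 0.12 to 0.16 for the difference, and t statistics of around 5 to 8. Moderation pulls implausibly small variances towards the typical value, which demotes the accidental hits, and it adds effective degrees of freedom. You would need scatter nearer 0.4 or 0.5 to bury the signal, and nothing in your design suggests that. Normalisation is also safe, since thirty changing genes barely affect the overall intensity distribution.

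The straightforward expectation therefore holds. Most of the top thirty should be true responders, with a few unchanged genes mixed in towards the bottom of that group and a few noisier responders ranking lower. Many should pass a 5% false discovery rate, although the exact number depends on your replicate scatter. On a volcano plot, expect a distinct cluster at the upper right, with no matching cluster on the left and everything else centred on zero.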